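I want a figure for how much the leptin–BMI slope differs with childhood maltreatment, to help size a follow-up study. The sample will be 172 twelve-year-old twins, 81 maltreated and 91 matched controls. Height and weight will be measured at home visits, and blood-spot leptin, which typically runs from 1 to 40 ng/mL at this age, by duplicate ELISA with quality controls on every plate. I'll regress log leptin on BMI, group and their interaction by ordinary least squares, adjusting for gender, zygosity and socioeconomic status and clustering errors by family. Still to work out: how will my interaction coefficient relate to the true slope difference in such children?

Your interaction coefficient is the maltreated slope minus the control slope, in log leptin per BMI unit, so what matters is whether the fit could push that difference systematically one way.

Leptin might remain somewhat skewed after logging, but least squares doesn't need normal residuals to be unbiased. A spurious difference would take a few extreme values at high or low BMI, concentrated in one group. Your range of 1 to 40 ng/mL spans only about 3.7 natural log units, and duplicates with plate controls make gross errors unlikely. Any remaining skew should mainly affect precision.

Curvature could also matter, because log leptin can flatten at high BMI, making a heavier group look shallower. That needs both marked curvature and substantially different BMI distributions. In matched twelve-year-olds I'd expect broad overlap and little distortion, which a residual plot will let you confirm.

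Your coefficient should therefore be an approximately unbiased estimate of the true slope difference, with sampling error as its main limitation. Assuming a residual standard deviation of 0.55 natural log units and a BMI standard deviation of 3.5, I get a rough standard error of 0.025, or perhaps 0.03 with twin clustering. That gives a 95% interval of about ±0.05 to 0.06 per BMI unit. Use the estimate as your central planning figure, but size the follow-up for a smaller difference within that interval that would still matter, since yours is about as likely to be high as low.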